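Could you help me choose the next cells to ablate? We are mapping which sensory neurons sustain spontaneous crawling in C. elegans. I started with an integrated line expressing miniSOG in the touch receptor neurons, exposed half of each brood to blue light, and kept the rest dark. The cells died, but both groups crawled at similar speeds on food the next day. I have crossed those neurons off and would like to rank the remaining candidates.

Keep the touch neurons on your list for now. Expressing miniSOG in them can impair crawling without light, so your groups may match because both are already slow. Findings vary between labs, so check your line. Track dark carriers beside transgene-free worms of the same background, using undisturbed hermaphrodites on food, with a mec-4 loss-of-function mutant to show that slowing is detectable. If dark carriers are slow, retest with an independent or lower-expression line before ranking anything. Move on if both carrier groups match noncarriers while the mutant lags.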